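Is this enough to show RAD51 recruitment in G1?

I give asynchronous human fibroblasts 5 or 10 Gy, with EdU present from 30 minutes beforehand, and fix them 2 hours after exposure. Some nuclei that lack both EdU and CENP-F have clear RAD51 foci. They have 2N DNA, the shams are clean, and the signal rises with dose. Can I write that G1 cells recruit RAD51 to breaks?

Not yet. Your markers establish the phase at fixation. A cell irradiated in G2 or mitosis can divide within those 2 hours, even after 10 Gy, leaving two damaged daughters that pass all your gates. Neither clean shams nor dose dependence rules this out.

Repeat with division blocked. Run sham and irradiated cultures, each with vehicle or 50 ng/mL nocodazole, present from 1 hour before irradiation until fixation, including in any replacement medium. Keep your gates, and reject mitotic and 4N cells, since those that slip out of arrest can resemble G1.

Score about 200 G1 nuclei per set in each of three experiments. Subtract the matching sham from each irradiated value, then compare vehicle with nocodazole. A response that vanishes probably came through division. One that persists supports recruitment in G1, though not completed recombination, and a partial drop suggests both.

Confirm that irradiated S/G2 cells still form RAD51 foci in the drug. Evidence for this carry-over is narrow and indirect, so let the comparison decide for your cells.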